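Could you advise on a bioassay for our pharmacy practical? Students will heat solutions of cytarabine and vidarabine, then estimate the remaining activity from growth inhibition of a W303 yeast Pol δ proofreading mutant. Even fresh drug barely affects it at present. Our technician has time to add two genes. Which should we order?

Order human adenosine kinase (ADK) for vidarabine and human deoxycytidine kinase (DCK) for cytarabine. Yeast tolerates these drugs mainly because it adds their first phosphate poorly. Integrate both genes and run the practical on defined medium without thiamine, adenine, uracil or leucine, repairing any conflicting auxotrophies. Native uptake is adequate there, so the familiar pairing of a transporter with DCK would waste a gene and could leave vidarabine weakly activated. Before the class, titrate fresh drug against your new strain and the unmodified mutant to find a usable range.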